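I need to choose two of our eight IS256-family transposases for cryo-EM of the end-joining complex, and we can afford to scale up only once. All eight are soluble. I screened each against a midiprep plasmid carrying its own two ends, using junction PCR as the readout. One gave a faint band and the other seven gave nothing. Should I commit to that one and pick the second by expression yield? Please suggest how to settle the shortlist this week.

Screening on uncut plasmid is customary, but it may eliminate your best candidates. Midiprep DNA is largely supercoiled, and an enzyme that favors supercoiled targets for integration may join ends detectably only on linear donor. Cut each donor once in the backbone, sparing the ends and flanks, before adding transposase. Rescreen all eight with equal supercoiled donor alongside, linearizing those comparison samples after stopping. Shortlist from sequence-confirmed junctions, using quantitative PCR if you need a ranking. This preference is documented too narrowly to assume for every homolog, so judge each pair separately.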